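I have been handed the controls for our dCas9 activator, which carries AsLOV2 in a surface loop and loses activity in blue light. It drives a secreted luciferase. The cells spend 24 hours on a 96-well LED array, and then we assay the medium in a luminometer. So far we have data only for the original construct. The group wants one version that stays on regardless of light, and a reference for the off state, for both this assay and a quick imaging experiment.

My first thought is C450V for the dark state and I532E/A536E for the lit state. But luciferase collects all day, so leftover responsiveness has time to show. In a strong switch, both mutants can still respond about twentyfold and lose some dark activity. Cysteine-free domains may signal through flavin photoreduction, and loosening the Jα helix only partly imitates light.

1. I will make Q513L first, in full-length phototropin numbering. It disrupts the glutamine that passes flavin changes to Jα, so it is my best chance of a real lock. C450A is no safer a bet than C450V, because it blocks the same step.
2. If we include C450V or I532E/A536E, I will allow for a response of tenfold or more and keep the luminometer's full wild-type detection range.
3. I will test each mutant, the parent and the activator without AsLOV2, lit and dark, for the full 24 hours at our working intensity. A binding assay cannot substitute, since a small affinity change can accompany a huge expression change.
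4. Medium from plain cells will give my background, and I will calculate (dark − background)/(light − background).
5. I will accept Q513L only if its ratio is near one and its absolute signal resembles the parent's in darkness. A dead activator would also give one.
6. If a mutant responds while the insert-free activator does not, I will suspect residual switching before phototoxicity.
7. For imaging within minutes of illumination, I will use pre-illuminated V416L, which takes over an hour to recover, after confirming that it reaches the lit-state output in cells. Overnight, the illuminated parent will be my off reference.

This advice rests on one construct, the mechanism is unproven, and other labs report mixed results. Q513L may not lock our fusion, so I will finish step 5 before handing it over.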